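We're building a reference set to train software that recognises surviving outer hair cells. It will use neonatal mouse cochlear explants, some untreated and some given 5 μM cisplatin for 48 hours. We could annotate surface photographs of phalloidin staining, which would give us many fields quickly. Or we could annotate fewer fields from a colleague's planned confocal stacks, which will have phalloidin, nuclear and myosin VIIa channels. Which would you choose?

Ask what the annotator actually sees. In one option, it is only an appendage, from which the rest of the cell is assumed. Wherever a cell's product can remain after separating from it, that assumption creates false positives. Immunologists meet this when trapping antibody around single cells: antibody from elsewhere sticks to the trap, and a cell that secreted nothing gets the credit.

In your photographs, the misleading product is the hair bundle. Cisplatin can decapitate a hair cell, leaving its bundle at the surface without a body, and you should expect this in roughly 7% of cells. Your annotators would label those remnants as survivors, and the software would learn to understate toxicity. Had you been using gentamicin at that dose and duration, the photographs would have been adequate.

Choose the stacks. Follow each bundle downwards in the myosin VIIa channel, one plane at a time, since flattening the stack can lend it a neighbour's body. Label it an intact survivor only if it has a body of its own. Give bodiless bundles and bundleless bodies separate classes, and train the software on the stacks too, so that it has the same evidence as your annotators.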